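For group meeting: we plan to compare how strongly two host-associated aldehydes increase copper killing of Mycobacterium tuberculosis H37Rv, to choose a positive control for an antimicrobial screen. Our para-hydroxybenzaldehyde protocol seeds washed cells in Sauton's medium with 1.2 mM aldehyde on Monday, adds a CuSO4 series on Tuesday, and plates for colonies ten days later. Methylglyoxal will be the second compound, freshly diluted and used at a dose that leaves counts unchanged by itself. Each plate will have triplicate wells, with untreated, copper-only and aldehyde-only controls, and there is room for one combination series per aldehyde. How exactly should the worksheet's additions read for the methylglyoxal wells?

The obvious worksheet would copy the existing schedule, with methylglyoxal on Monday and copper on Tuesday. That assumes Monday's compound, or its effect, is still there when copper arrives. For para-hydroxybenzaldehyde, a fairly stable aromatic aldehyde, your working protocol supports this. Methylglyoxal has more ways to disappear. It reacts with amines and thiols, Sauton's contains plenty of asparagine, and live cells can detoxify it. The lack of albumin removes one sink, but leaves those others.

A dose that leaves counts unchanged may well be one the cells clear and recover from overnight. Copper would then meet largely recovered bacteria, and methylglyoxal would look weak because of timing. Your controls wouldn't reveal this, since the aldehyde-only wells should look untreated whether the compound persists or vanishes. Fresh dilution only protects the starting dose.

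Could pretreatment be necessary anyway? Some protein adducts will persist, and sensitization may take time to develop. But copper stays for ten days, so damage caused after simultaneous addition would still overlap with it. Dosing on both days would change the exposure you established as harmless. I also doubt that methylglyoxal would sequester much copper compared with the asparagine and citrate already present. With one series available, adding them together seems the better bet, though I can't give you a half-life in these cultures.

I would write the additions this way: "Monday, seed washed cells in Sauton's medium without aldehyde. Tuesday, add freshly diluted methylglyoxal to the chosen nonlethal final concentration, followed immediately by the CuSO4 series. Plate ten days later." Give the methylglyoxal-only wells their dose on Tuesday too, and leave the para-hydroxybenzaldehyde schedule as it is.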